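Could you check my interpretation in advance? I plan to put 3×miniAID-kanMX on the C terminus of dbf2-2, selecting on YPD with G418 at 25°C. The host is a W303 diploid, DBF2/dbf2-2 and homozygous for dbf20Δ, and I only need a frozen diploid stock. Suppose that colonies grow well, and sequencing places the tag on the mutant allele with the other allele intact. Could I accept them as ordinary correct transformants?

You are adding bulk to a damaged protein, which can remove what little function it has left. That threatens survival when the cell has no other source of the activity. Haploid dbf2-2 dbf20Δ cells are in that position: one or three repeats kill them without any induction, unless the downstream bypass CDC14-TAB6-1 is introduced beforehand. Healthy colonies from a direct attempt there would suggest mistargeting or suppressors.

Your diploid, however, keeps an untagged wild-type DBF2, and dbf2-2 is recessive. Even if tagging inactivated the mutant copy entirely, the other would sustain growth. Healthy colonies are therefore what you should expect, and need no special explanation. Transform as planned, without a bypass or a shorter tag, and freeze the sequenced clones as correct.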